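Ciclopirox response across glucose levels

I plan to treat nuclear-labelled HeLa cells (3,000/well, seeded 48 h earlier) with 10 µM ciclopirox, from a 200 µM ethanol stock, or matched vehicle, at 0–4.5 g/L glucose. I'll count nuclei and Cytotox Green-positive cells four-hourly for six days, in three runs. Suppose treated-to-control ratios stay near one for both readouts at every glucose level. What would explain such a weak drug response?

My readouts respond to fluorescent nuclei and to DNA in cells with leaky membranes, and neither tells me what caused the damage. So what else is in the wells? Getting 10 µM from a 200 µM stock is a twentyfold dilution, which leaves 5% ethanol, roughly 0.85 M, in both arms. That is about ten times a usual vehicle limit and should arrest or kill most HeLa cells. Evaporation is unlikely to remove it before the damage is done.

If ciclopirox did nothing, I would see ratios near one. But if it were fully active, I would see much the same, because the controls would have little growth or survival left to lose. Changing glucose wouldn't rescue them.

Could confluence hide a response instead? It might compress late differences, but four-hourly counts should reveal an earlier separation, and 10 µM ciclopirox would ordinarily slow HeLa growth through iron chelation.

My likeliest explanation is therefore ethanol toxicity masking the drug response. I would expect the raw curves to show stalled or falling nuclear counts and rising Cytotox staining in both arms. I should use a stock of at least 10 mM, giving 0.1% ethanol or less, and include solvent-free wells before concluding anything about resistance or glucose.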